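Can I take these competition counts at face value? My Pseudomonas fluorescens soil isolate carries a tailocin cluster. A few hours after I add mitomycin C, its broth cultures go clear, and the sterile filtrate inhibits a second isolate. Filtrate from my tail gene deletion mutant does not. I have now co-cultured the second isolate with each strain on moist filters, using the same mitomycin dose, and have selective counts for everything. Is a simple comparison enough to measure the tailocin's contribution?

Best answer: Yes. For each independent experiment, calculate log10(target CFU with the mutant / target CFU with the wild type), then report the mean and its confidence interval. A value of 1 means that the tailocin left ten times fewer target cells.

There is a case where I would hesitate. Some bacteriocins, such as syringacin M, have no known dedicated lysis gene. Mitomycin C can drive their transcription up while the neighbours remain unharmed, probably because the protein is trapped in the cells that made it. The remedy there is to let the mixture establish, dry it to free the protein, and count after regrowth on fresh medium.

Your cultures clear and their filtrate is active, which shows that induction already gets the tailocin out. That fits how tailocins normally leave, through phage-derived lysis proteins. Drying would only add another cause of death.

Make the usual checks that the starting ratios matched and that wild type and mutant reached similar numbers. Since both mixtures received the same dose, the comparison accounts for the drug's direct toxicity.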